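It is easy to assume that any labelled antibody fragment displaced by an unlabelled copy was sitting on its receptor. But when the label-bearing fragment carries a cell-penetrating peptide, some can be displaced even from cells thought to lack the receptor, possibly because nonspecific contacts are blocked too.

Neuroscientists risk a similar overcount. Drugs against T-type calcium channels reduce calcium entry into a neuron's branches, but also shrink the electrical spike that opens other channels. The targeted channels probably get too much credit. In each case, subtraction lumps an unintended change together with the intended one.

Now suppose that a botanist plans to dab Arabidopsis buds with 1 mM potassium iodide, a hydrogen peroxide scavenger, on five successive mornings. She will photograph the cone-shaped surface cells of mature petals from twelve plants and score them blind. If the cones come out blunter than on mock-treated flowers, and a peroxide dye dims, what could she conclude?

Iodide is her blocker, and bluntness is her difference from control. The possible extra change lies in superoxide, the oxidant from which peroxide forms. If it also affects shape, she would overcount peroxide's contribution.

The analogies cannot say which way superoxide moves. As it happens, repeated iodide can raise its signal in mature petals, though nobody knows why and laboratories' results are mixed. She should therefore check, staining sibling petals for half an hour with either 40 µM dihydroethidium for superoxide or 10 µM CM-H2DCFDA for peroxide. Treated petals may glow more brightly with dihydroethidium, so she should set that detector gain on them. If the dyes move in opposite directions, she can say that iodide shifts the oxidant balance and blunts the cones, with either change, or both, possibly responsible.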